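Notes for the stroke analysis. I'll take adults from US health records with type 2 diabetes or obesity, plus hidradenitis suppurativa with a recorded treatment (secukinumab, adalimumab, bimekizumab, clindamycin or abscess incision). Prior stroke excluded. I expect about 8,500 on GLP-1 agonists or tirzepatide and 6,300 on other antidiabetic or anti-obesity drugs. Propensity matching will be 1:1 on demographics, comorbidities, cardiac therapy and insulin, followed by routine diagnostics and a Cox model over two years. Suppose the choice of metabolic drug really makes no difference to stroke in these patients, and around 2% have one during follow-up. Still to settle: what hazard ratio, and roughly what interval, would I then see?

Let's begin with what matching relies on. It works best with a large reservoir of controls resembling the treated patients, whereas we have 6,300 controls for 8,500 treated. Forcing every control into a pair could leave imbalance, or worsen it if we take the highest-scoring treated patients first. A usual caliper avoids this by dropping poor matches, and our routine balance diagnostics would expose a failure. The likely cost is fewer pairs, with an estimate that applies to patients who could have received either treatment.

Next we might worry that adalimumab alters vascular risk and is unevenly distributed, since we don't match on it. Suppose, generously, that it cuts stroke by 25% and its use differs by ten percentage points. That shifts our ratio by only about 3%. We can add hidradenitis treatment to the propensity model, but it is unlikely to change the answer.

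Precision comes from the number of strokes. At the ceiling of 6,300 pairs, 2% gives about 250 events. The standard error of the log hazard ratio is roughly two divided by the square root of that count, or 0.126, giving an interval of 0.78 to 1.28. With perhaps 5,000 pairs after matching, we have 200 events and a standard error of 0.14.

So we expect a hazard ratio near 1.0, with a 95% interval of roughly 0.75 to 1.3. Our actual estimate could easily land at 0.9 or 1.1, with the interval shifting accordingly, and we could not exclude a modest benefit or harm.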